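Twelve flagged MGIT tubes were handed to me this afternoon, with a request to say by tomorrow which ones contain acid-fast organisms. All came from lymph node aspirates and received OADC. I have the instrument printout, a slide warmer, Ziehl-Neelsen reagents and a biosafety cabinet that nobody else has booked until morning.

Most people would heat-fix and stain straight away, but I could rinse off the very bacilli I am seeking. The albumin in these tubes holds cells well only once UV-C follows the heat. I will dry thin smears, warm them at 65°C for 2 hours, and leave them uncovered, facing the closed cabinet's germicidal lamp, for at least 4 hours before staining. Since I haven't checked this lamp, I will count paper-covered duplicates too. A medium-only slide will help me judge debris, and I will treat everything as viable.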